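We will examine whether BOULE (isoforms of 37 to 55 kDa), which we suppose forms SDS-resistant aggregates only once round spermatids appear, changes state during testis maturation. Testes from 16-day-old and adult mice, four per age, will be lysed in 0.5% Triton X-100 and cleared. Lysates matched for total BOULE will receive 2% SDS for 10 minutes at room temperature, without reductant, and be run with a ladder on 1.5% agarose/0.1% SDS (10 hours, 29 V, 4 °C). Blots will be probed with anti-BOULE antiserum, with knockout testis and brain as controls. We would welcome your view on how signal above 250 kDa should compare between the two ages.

If your supposition is right, adult lysates should show a clear smear above 250 kDa, while the 16-day samples should show little or none, with their BOULE running near the monomer position.

The ages are well chosen. At 16 days, the first wave of spermatogenesis has reached pachytene spermatocytes, which express BOULE, but round spermatids do not appear until about day 20. Adults contain them in abundance. Matching for total BOULE means that a missing juvenile smear cannot be put down to loading less of the protein.

Treatment with 2% SDS at room temperature dissociates most ordinary protein and RNA-bound complexes while sparing amyloid-like polymers. Agarose resolves small proteins poorly, but it is adequate for separating 37 to 55 kDa monomers from assemblies at least about five times larger. Knockout testis and brain will show whether the antiserum gives unrelated signal in that region.

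Omitting reductant could preserve disulphide-linked material, which is plentiful in maturing sperm. However, those cross-linked heads and tails are largely Triton-insoluble and are removed by clearing, and any oxidation during handling applies to both ages. Reversing or erasing the predicted difference this way is unlikely.

The proportion of lane signal above 250 kDa should therefore be consistently higher in the four adults, with a corresponding reduction in monomer. That result would support a shift of BOULE into an SDS-resistant state as the testis matures.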